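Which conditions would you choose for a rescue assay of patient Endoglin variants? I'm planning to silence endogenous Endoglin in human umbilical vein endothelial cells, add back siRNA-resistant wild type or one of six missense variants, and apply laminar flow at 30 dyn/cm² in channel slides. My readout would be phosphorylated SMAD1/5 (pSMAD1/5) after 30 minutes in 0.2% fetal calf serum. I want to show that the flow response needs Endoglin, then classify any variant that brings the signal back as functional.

Build the assay in full medium and read it at both 30 minutes and 24 hours before you classify anything. The defect you hope to rescue changes with the conditions. Silencing reduces pSMAD1/5 in your starved setup, has no visible effect at the same time point in 20% serum, and elevates it considerably after a day of flow in 20% serum. A late rescue would therefore mean bringing the signal down.

Start without the variants. Transfect Endoglin and scrambled siRNA, check depletion by blot, and make up medium with 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement.

For the late readout, keep both groups in that medium, raise the flow to 30 dyn/cm² across 2.5 hours, and shear for 24 hours. Keep matching cultures static. It is still unclear whether the elevation comes from adapting to flow or from prolonged depletion, so describe it as flow-dependent only if shear enlarges it.

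For the early readout, give both groups 30 minutes of shear in each of three media: full medium, 0.2% serum, and 0.2% serum spiked with roughly 1 ng/mL BMP9. Should the spike close the gap between groups, hold ligand dose fixed in your variant runs. Should only full medium close it, carry on in full medium. Only a gap in all three justifies saying that the acute response needs Endoglin whatever the medium.

Next, compare wild-type add-back with empty vector in silenced cells. Don't take it for granted that re-expression will reverse either change, because each readout is usable only if wild type moves it back toward the scrambled level. Then test the six variants at comparable expression.

Keep the starved assay as a measure of acute function in low serum, and report the two scores separately. Call a variant wild-type-like in this system only if it both restores the early starved signal and corrects the late excess in full medium.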